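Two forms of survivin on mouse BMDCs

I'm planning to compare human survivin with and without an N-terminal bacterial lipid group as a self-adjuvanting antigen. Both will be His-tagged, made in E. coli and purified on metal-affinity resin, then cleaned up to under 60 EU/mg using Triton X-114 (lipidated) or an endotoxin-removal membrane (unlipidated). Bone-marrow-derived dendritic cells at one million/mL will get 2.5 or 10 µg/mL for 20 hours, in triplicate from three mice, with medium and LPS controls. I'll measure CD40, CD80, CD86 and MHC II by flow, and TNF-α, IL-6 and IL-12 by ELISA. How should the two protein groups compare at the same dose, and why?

Think of what a dendritic cell meets when you add the protein. At roughly 18 kDa, your doses give about 140 and 550 nM survivin. With the lipidated form, each molecule carries a ligand for TLR2, paired with TLR1 or TLR6 depending on acylation. Even if much of it sits in aggregates, that should be ample. NF-κB signalling starts within minutes, TNF-α and IL-6 follow over the first few hours, and IL-12 and surface markers build later. At 20 hours the cell should still be mature, with its cytokines accumulated in the medium. A cell given unlipidated survivin takes it up with little accompanying danger signal.

The cell also meets residual endotoxin, which could activate it through TLR4. Your limit allows under 0.15 and 0.6 EU/mL, or roughly 15 and 60 pg/mL of LPS. That might cause slight activation at the top dose, but strong maturation generally takes nanograms per mL. Because the clean-up methods differ, the residues may not match. However, to mimic a strong lipoprotein response, the lipidated preparation would need roughly tens of times more than your limit. A spike-recovery check in the endotoxin assay would show whether lipid or detergent is masking that much, and I would not expect contamination to explain the comparison.

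I expect lipidated survivin to give clearly higher CD40, CD80, CD86 and MHC II, and much more TNF-α, IL-6 and IL-12, at both doses, because its lipid group engages TLR2. Unlipidated survivin should stay at or near the medium control. MHC II may shift least because it is already high, and IL-12 p40 will be easier to detect than p70. The 10 µg/mL response may be only modestly greater than the 2.5 µg/mL response if signalling is nearing saturation.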